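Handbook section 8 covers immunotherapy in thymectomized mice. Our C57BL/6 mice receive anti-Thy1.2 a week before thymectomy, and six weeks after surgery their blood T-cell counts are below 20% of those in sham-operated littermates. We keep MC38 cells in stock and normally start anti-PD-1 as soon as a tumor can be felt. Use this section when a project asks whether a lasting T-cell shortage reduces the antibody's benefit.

1. Pilot anti-PD-1 alone against isotype in both hosts at several starting sizes, including 100–200 mm³. Our usual early start can hide a defect, because few T cells may suffice against just-palpable tumors. Laboratories disagree about whether larger tumors respond even in normal mice.
2. Keep any size that separates the hosts, since further treatment is then unnecessary.
3. Otherwise, randomize mice with 100–150 mm³ thigh tumors on day 0. Give every arm 12 Gy locally, body shielded, and cisplatin at 4 mg/kg intraperitoneally. Released antigen probably makes T-cell expansion limiting, so shams can benefit from blockade while depleted mice do not.
4. Inject anti-PD-1 or isotype at 10 mg/kg intraperitoneally on days 2, 5 and 8. Isotype arms show what chemoradiotherapy achieves alone.
5. Measure three times weekly until the humane endpoint. Test host × treatment × time on log volume in a mixed model, which compares the benefits directly.

Evidence for this regimen is thin, so confirm in a pilot that shams benefit. Report every setting, and limit its conclusions to blockade after chemoradiotherapy.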